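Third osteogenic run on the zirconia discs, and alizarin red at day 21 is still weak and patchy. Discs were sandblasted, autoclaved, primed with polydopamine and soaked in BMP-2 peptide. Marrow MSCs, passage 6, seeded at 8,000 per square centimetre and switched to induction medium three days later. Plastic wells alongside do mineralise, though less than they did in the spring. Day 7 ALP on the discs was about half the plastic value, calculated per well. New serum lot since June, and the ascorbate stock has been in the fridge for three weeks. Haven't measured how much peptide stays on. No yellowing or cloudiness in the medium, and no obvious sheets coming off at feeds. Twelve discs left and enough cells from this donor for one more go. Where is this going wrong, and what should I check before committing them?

I'd suspect the induction conditions first, because the plastic controls have declined too. The discs may also carry fewer cells. Check these in order:

- Ascorbate degrades in solution, so replace that stock. Use 50 µg/ml fresh at each feed, or ascorbate-2-phosphate, with 10 mM beta-glycerophosphate and 100 nM dexamethasone.
- The serum lot or passage 6 cells may be less osteogenic. Compare the current serum with the old or a proven lot on plastic, using another donor's early-passage cells to spare yours. Read ALP at day 7 and mineral at days 14 to 21.
- The discs may be subconfluent at induction. ALP per well can't separate fewer cells from poorer differentiation, so normalise to DNA. Stain nuclei on two discs at day 3, seeded at 8,000 and 20,000 per square centimetre. A heavy polydopamine coat can slow MSC division despite good attachment. This varies between labs and may not hold on peptide-treated zirconia, so add an unprimed disc at 8,000, and shorten the priming if it carries more cells. Seed in a small droplet, let the cells attach for two hours, and induce near confluence.
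- Peptide retention is unknown, but can't explain the plastic. If coverage is good, measure binding on one disc with labelled peptide.

Commit the other eight once plastic mineralises well, including peptide-free discs and a cell-free staining blank. Extract the alizarin red to quantify it, since the dark coating obscures staining. If fresh ascorbate and proven serum don't rescue your donor's cells on a small plastic test, switch to passage 3 or 4 cells from another donor.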